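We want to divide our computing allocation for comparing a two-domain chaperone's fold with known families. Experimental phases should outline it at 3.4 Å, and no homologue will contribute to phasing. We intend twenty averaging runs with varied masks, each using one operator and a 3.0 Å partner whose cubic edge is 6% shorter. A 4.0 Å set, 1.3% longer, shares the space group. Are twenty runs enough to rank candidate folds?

Bias towards a favourite family would ordinarily be my concern, but you're keeping homologues out of the phasing.

Look instead at what all twenty runs assume, namely that a molecule with movable parts is unchanged in much tighter surroundings. Repetition can't remove an error shared by every repeat. If the parts have shifted, each run mixes density that doesn't correspond.

Your partner has about 17% less cell volume. Domain movement is the likely, though unproven, reason that such crystals can average badly. You might get twenty poor maps, find no convincing match, and wrongly suspect a new fold.

Spend the first runs on the 4.0 Å set. Its resolution is worse, but its cell is near enough to make a matching shape more likely, and a 1–2% difference can still improve phases. Build the mask from tentative helices, start near the identity operator, and look for new secondary structure before ranking anything. Reserve the remaining allocation for molecular replacement against the 3.0 Å data, with each domain's averaged density as its own search model.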